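Staining the colon wall for bacterial lipopolysaccharide is meant to reveal a leaky gut. It works in rhesus macaques, yet healthy African green monkeys stain as heavily as some chronically infected macaques despite an intact lining. Possibly their immune cells simply hold on to the material.

Halos on oil-misted agar are similarly used to rank bacteria by surfactant activity. But width also reflects how far the molecules travel, so a potent strain can make a small halo, probably because its peptides dissolve poorly. In both cases, I see a second trait feeding the score.

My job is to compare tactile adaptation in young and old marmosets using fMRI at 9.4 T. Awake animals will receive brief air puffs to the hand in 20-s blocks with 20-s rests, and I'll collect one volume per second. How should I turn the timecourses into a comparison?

Any measure of decline will come from overlapping responses, so it will depend on how each one ends as well as how large it is. Groups differing in the first respect would seem to differ in the second.

My equivalent of retention or mobility is the undershoot. In humans it builds up through a block and depresses the plateau, even with no adaptation. If old marmosets have weaker undershoots, I could wrongly report that ageing impairs adaptation. I don't know that they do, so I need a separate reading.

I'll express signal relative to the 4 s before onset, checking that it has recovered, then average the transient, plateau and post-block offset. The human windows of 4–6, 12–20 and 26–30 s will need checking on the pooled marmoset curve. Then I'll compare plateaus in animals matched on offset, and fit sustained ~ group + transient + offset. I'll favour adaptation only if the gap persists with comparable transients and offsets.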